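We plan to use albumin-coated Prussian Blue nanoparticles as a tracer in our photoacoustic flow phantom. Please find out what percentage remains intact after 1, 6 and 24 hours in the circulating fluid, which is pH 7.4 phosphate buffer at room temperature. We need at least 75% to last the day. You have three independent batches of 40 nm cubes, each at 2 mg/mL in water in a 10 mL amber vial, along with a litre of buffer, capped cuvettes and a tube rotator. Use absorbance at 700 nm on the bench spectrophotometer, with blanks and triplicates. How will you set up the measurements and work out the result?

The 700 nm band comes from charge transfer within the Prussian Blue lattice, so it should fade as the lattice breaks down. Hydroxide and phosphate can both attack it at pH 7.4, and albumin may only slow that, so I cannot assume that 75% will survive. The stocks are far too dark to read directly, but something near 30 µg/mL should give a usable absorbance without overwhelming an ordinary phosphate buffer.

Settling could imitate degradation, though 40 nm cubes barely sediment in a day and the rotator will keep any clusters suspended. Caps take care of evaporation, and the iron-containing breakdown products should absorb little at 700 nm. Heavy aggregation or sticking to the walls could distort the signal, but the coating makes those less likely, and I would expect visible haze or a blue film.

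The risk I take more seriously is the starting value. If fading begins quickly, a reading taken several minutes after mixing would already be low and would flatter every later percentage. Whatever reference I choose, would the same amount of intact pigment absorb equally in it and in my samples? Moving from water to phosphate changes the pH and the ions around the surface iron, which could alter a charge transfer band without destroying any particles. I cannot predict the size of such a shift, but a water reference would risk counting it as breakdown. The reference should therefore be in the same buffer, and I can catch early fading by following it there.

I will prepare three capped cuvettes per batch in buffer, reading each at 700 nm against a buffer blank within a minute of mixing and several more times over five minutes. The first reading is that cuvette's 100%, unless the signal is falling quickly, in which case I will extrapolate back to mixing. After 1, 6 and 24 hours of rotation, I will express each blank-corrected absorbance as a percentage of that value and average the triplicates. The tracer passes if every batch keeps at least 75%.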